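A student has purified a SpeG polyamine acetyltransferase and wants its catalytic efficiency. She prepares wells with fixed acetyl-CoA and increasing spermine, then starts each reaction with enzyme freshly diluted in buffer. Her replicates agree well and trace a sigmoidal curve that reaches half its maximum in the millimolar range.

**Why might these rates mislead her?** Starting with polyamine-free SpeG can lower apparent efficiency roughly a thousandfold and turn a hyperbolic spermine response sigmoidal. Spermine also binds an allosteric site, which may prime the enzyme.

**What should she change?** She should keep spermine present throughout dilution, account for carryover, pre-incubate at every test concentration until rates stabilize, and initiate with acetyl-CoA.

**How can she tell whether handling was responsible?** She should assay primed and unprimed enzyme with all else equal, because the mechanism is unproven and other conditions may contribute.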